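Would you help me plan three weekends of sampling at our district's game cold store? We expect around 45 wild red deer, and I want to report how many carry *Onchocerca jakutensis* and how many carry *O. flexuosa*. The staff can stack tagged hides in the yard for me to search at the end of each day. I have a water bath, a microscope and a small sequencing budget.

The change that matters most is to get a place indoors, beside the skinner. Red deer hides take the *O. jakutensis* nodules with them and leave the *O. flexuosa* nodules on the carcass. That rests on observation rather than surface-by-surface counts, but it means a zero from the yard would not establish that *O. flexuosa* is uncommon.

1. Check each inner hide over the lower back and thighs.
2. Check the matching carcass along the fascia from shoulder blades to sacrum, and over the thighs. Do this even when the hide is positive, since one deer can have both species.
3. Digest the nodules at 58 °C in 10% v/v subtilisin, pH 8.0, with 2 drops of Mollescal-C per 10 ml. Start small ones at 2 hours.
4. Fix the worms in 70% ethanol, identify them microscopically, and confirm by nd5 sequencing.

Report your figures as infections detected in nodules, because *O. flexuosa* can be present without any being found. Ring the manager now and ask for time with every carcass before it is moved on.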